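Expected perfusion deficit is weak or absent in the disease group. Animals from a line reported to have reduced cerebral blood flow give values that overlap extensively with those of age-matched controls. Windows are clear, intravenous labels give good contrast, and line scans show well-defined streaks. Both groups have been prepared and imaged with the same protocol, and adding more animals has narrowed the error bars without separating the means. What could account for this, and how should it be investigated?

The likeliest explanation is that something in the shared protocol removes the deficit, since identical treatment can affect the groups differently. Check the anaesthetic and the labels first.

Isoflurane dilates cerebral vessels, and hypercapnia from depressed breathing adds to this, potentially masking a difference in resting tone. Image the same vessels awake, after habituation, in four or five animals per group. If the labels include anti-Ly6G or anti-Gr-1, suspect that first, because anti-Ly6G can release capillary stalls and raise flow within minutes in amyloid mice while barely affecting controls, which have few stalls. Even a non-depleting labelling dose of about 0.1 mg/kg may do this, though the evidence is mixed, so test your own dose. Measure with dextran alone, then add the antibody or an isotype control and follow the same vessels in both groups. If the antibody raises flow only in the disease group, switch to rhodamine 6G and treat your existing values as underestimating the deficit.

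Next, consider vessel selection. Choosing capillaries with good streaks excludes stalled ones and favours well perfused ones. Count stalls blind in existing stacks, select vessels systematically, and calculate volumetric flow from speed and diameter in penetrating arterioles. Clear windows can also overlie inflammation that slows flow in controls, so allow three to four weeks after surgery.

Finally, the deficit may be absent at this age, in this region or on this background. Confirm genotype and pathology against the original report, then measure perfusion in unoperated animals, ideally by arterial spin labelling. Stop adding animals meanwhile. If that comparison also excludes the reported effect, accept that your colony probably lacks it.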